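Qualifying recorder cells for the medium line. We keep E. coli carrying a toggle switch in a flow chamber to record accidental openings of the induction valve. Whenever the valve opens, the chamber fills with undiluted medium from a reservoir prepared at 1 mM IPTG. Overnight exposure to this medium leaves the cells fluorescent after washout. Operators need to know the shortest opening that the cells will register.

1. Use the reservoir medium alone. A single dose can overstate a toggle's minimum pulse when stronger doses are possible, but this chamber receives only 1 mM, so an ordinary time course answers the question.
2. Open the valve for periods from 15 minutes to overnight, to bracket the boundary.
3. Wash twice and allow several doublings, so that lingering fluorescence fades from unswitched cells.
4. Score cells against an uninduced control. Record the shortest opening giving the required switched fraction, with the concentration and readout time, because these define the detection limit.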